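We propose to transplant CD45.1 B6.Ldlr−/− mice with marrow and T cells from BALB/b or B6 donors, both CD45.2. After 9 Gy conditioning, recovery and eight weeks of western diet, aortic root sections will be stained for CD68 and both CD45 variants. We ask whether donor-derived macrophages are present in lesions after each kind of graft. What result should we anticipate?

Review. Surviving host macrophages might be mistaken for donor cells, but the CD45 variants distinguish them. The arms also differ in genetic background as well as compatibility, which confuses any attempt to assign a difference in amount to either. BALB/b grafts can give smaller plaques than B6 grafts although their T cells promote disease, probably owing to inherited resistance. Reports conflict, so anyone studying plaque size should check this, comparing one donor's marrow with and without T cells and reserving the syngeneic pair for testing mismatch dependence.

Your question, however, is answered yes or no within each mouse. A donor macrophage counts as present whether its lesion is large or small. Since plaques recruit blood monocytes, expect donor cells after both grafts, and proceed with the two groups as proposed.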